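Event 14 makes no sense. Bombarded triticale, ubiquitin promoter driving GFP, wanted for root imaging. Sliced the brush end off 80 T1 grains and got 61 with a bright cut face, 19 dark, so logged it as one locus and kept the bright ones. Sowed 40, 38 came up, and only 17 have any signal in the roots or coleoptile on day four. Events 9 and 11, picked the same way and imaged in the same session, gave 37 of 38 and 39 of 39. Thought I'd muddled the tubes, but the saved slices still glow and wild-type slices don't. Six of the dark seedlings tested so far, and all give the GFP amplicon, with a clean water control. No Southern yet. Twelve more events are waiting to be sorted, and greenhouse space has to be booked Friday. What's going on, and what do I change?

Event 14 is most likely silencing GFP in the seedling. The slice reports expression in the endosperm, which identifies carriers but tends to overpredict expressing seedlings, even with a constitutive promoter. Many bombarded events lose almost none and a few lose all, so each needs its own test. The 61:19 still fits one locus expressing in endosperm, but that locus could hold several copies. The glowing slices and PCR argue against mis-sorting, and events 9 and 11 clear the imaging.

Why the tissues differ is uncertain, though a complex insert or different dosage in the triploid endosperm could contribute. Silencing only in homozygotes would darken about a third of the carriers, too few to explain 21 of 38.

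1. Drop 14 from the imaging work and book space for 9 and 11. Log it as 3:1 in endosperm with unreliable seedling expression, since even its bright plants may give dark progeny.
2. Keep slicing to find carriers, but accept events on their roots. Start about 20 bright grains from each of the twelve today on damp paper, alongside event 9 and wild type, and score on day four at fixed settings. Sow some dark grains separately, as they occasionally give bright seedlings, and record both tissues for each grain.
3. Favour events with roughly 3:1 grain counts and at least 90% of the seedlings from bright grains showing strong, even root signal. Reject patchy ones, and recheck at the age you will actually image, because silencing can set in later.
4. If day four falls after Friday, score the emerging roots on day two or three for a provisional booking. Three or four good events with 10 to 12 root-positive plants each is usually plenty, and should include homozygotes of each.
5. Don't wait for a Southern. Save that, or a copy-number qPCR, for the keepers, and confirm root expression in their homozygous T2 families before bulking.

If you need an explanation for 14, compare bright and dark siblings by RT-qPCR and Southern. The same bands with less transcript would support silencing, whereas different bands would suggest segregating inserts that express differently, which your PCR can't distinguish. Otherwise, just store its spare grain in case too few other events pass.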